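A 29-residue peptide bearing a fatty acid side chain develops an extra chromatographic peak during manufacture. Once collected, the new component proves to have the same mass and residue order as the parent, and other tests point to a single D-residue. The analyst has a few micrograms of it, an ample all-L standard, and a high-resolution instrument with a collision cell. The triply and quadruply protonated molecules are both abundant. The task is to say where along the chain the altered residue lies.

The usual approach is to select the lower charge, reasoning that less mobile protons will preserve subtle stereochemical effects, and to accept that choice once the standard gives a complete fragment ladder. The flaw is that a ladder demonstrates only sequence coverage. A 3+ precursor can fragment well and show nothing of a site that is evident from 4+. The mechanism is unknown.

First, settle the charge. For a scarce, long, lipidated peptide like this one, isolate 4+. For a dissimilar peptide, compare charges on a known central epimer before consuming the unknown. Without that standard, the higher abundant charge is only a first guess.

Second, set higher-energy collisional dissociation to 20% normalised collision energy. The useful range is roughly 15–30%, and differences fade towards 40%. Any tuning should maximise the contrast between epimer and standard, which need not coincide with maximum signal.

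Third, acquire about twenty spectra per sample under the same conditions. Match b and y ions within 10 ppm, treating each fragment charge separately. Within each spectrum, divide every matched intensity by the sum of them all.

Fourth, calculate for each doubly charged y ion:

ΔI = mean normalised intensity in the unknown − mean normalised intensity in the standard.

Use a t-test to judge ΔI against replicate scatter. Expect much less information from b ions and triply charged y ions.

Fifth, plot ΔI along the sequence and pick the strongest significant increase. Here y(n) forms by cleavage after residue 29 − n, and the D-residue is usually that residue or its predecessor. A gain at y13 would thus suggest residue 15 or 16. Report about three residues, such as 14–16, because the offset varies.

Finally, verify that independent runs of the standard give ΔI near zero, and confirm with a synthetic epimer where possible.

A flat plot does not exclude inversion. Only sites in roughly the middle third can be expected to show, and contamination with all-L peptide weakens the change. The evidence is limited to one peptide on one instrument, so other sequences, short chains and multiple D-residues require their own validation.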